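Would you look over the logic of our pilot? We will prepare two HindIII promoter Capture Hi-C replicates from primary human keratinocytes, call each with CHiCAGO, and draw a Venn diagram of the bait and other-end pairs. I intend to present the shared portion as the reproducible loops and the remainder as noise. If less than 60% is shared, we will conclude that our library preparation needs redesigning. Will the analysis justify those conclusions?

Loop calls come from a sparse sample of ligation products, which probably helps explain why good replicates so often miss each other's exact fragments. Peaks frequently recur nearby, and your diagram would count every such recurrence as a failure. It therefore supports neither conclusion. CHiCAGO typically shares about 20% exactly, so your threshold would reject sound libraries. GOTHiC would give nearer 50%, without necessarily giving better loops.

Instead, record how far each call lies from the closest one at that bait in the opposite replicate. Present agreement for the same fragment and for separations up to 2.5 kb and 20 kb. Expect a partial improvement, reflecting shared regions more than individual enhancers.

Since other labs' results are mixed, establish your own chance level. Scramble one replicate's positions while maintaining its calls per bait and distance profile, then compare the percentage of previously unpaired calls that find partners.

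Drop the 60% rule. If real calls clearly outperform scrambled ones, define shared loops by the shortest separation capturing most of the improvement. If they don't, retain exact matching.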